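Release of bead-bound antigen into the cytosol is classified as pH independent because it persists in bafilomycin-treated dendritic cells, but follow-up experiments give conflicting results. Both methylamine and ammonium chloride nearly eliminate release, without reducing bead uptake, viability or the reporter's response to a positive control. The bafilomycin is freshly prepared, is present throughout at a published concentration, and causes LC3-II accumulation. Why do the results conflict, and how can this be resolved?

Most likely, bafilomycin hasn't fully neutralised the bead phagosomes, and release needs only mild acidity, which the amines remove. Even high doses can leave dendritic cell phagosomes slightly acidic, though this varies between systems and needs checking in yours. LC3-II accumulation reflects altered autophagy and doesn't establish their pH. Alternatively, both amines could block release through swelling or altered fusion.

Measure phagosomal pH throughout the release period under each treatment, using beads carrying FITC and Alexa 647, calibrated with nigericin in high-potassium buffers. Compare with starting pH as well as vehicle.

- If bafilomycin leaves them more acidic than the amines do, try a higher dose, an hour's preincubation, or 100 nM concanamycin A, and remeasure. Release should fall as pH rises.
- If all treatments neutralise equally, suspect another amine effect, and test swelling by sucrose loading.

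Examine individual phagosomes, since an acidic minority could supply all the release. Until then, withhold the pH independent classification and say at most that strong acidification is not required.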